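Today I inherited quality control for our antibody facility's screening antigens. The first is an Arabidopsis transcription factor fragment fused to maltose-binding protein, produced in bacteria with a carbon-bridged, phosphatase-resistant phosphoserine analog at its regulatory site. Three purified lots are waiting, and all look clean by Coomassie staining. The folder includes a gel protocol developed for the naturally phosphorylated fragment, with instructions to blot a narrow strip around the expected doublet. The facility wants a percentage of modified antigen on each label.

The detail that catches my eye is that the protocol was developed for a real phosphate, while these lots have CH2 where the bridging oxygen would be. On Phos-tag gels, that substitution can put a protein well above the familiar doublet, even though the higher second pKa would suggest a position inside it. The narrow strip could miss my antigen altogether. Worse, the time needed to open up that doublet could leave the analog too diffuse to measure, and I might reject a good lot.

Here is what I will write on the new worksheet.

1. I will obtain E. coli-made references of this fusion containing serine, phosphoserine and verified analog, plus a preparation of the amber construct grown without analog.
2. I will establish a shorter run, trying 25 mA for about 100–120 minutes on an 8% Phos-tag gel first. The endpoint is the earliest clean separation of a tight analog band. If it looks fuzzy, I will take time off before changing anything else.
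3. I will pass a gel on which the serine and phosphoserine references coincide. Distinguishing them is a job for an additional, longer gel.
4. I will run the three lots with all the controls and transfer the resolving gel from top to bottom.
5. I will measure the slow band that sits level with the analog reference and is absent from the unsupplemented preparation. Each label gets 100 × upper / (upper + lower).
6. I will check that the bands merge on a conventional gel, then have the site examined by tandem mass spectrometry for analog, phosphoserine, serine and glutamine.

The large shift is unexplained and has not been shown widely, so my references have the final word on this fusion. An antigen with a different phosphonate would need its own validation.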